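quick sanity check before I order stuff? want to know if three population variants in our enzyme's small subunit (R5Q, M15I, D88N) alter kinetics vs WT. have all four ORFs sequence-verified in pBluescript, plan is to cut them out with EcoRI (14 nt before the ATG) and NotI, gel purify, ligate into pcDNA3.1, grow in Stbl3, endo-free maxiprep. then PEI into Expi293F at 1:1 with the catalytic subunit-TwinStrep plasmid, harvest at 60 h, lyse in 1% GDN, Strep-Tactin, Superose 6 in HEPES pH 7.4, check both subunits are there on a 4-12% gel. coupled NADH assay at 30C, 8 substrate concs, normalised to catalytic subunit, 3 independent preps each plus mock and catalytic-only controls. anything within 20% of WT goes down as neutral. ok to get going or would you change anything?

The NADH trace reports the activity of whatever assembles on the tagged catalytic subunit, so a neutral result is meaningful only if that complex contains the intended variant. Contaminating NADH oxidation should appear in the mock. Endogenous small subunit from Expi293F could make variants resemble WT, but the catalytic-only preparation should reveal that contribution, along with any activity that needs no small subunit. EcoRI and NotI give the correct orientation in the (+) version of pcDNA3.1.

The less protected step is translation. Cutting 14 nucleotides before the ATG carries the existing leader across, and pcDNA3.1 supplies no Kozak sequence for the insert. Verifying the ORFs does not establish that this leader works well in mammalian cells. If the context is weak, some ribosomes will scan past the first ATG, and M15I shows that there is an in-frame methionine only fourteen codons later. Initiation there would produce a subunit missing its first fourteen residues.

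That would affect the constructs unequally. WT, R5Q and D88N could each yield a mixture of long and short forms, whereas M15I cannot make the short one. Truncated R5Q is identical to truncated WT, so a real effect could be diluted into the 20% neutral window. M15I could look different merely because it removes the second start. The forms differ by roughly 1.5 kDa, which Superose 6 would not resolve and a 4-12% gel could easily miss. Normalising to catalytic subunit would not correct this, and the mock and catalytic-only controls would look normal.

There is a real risk of misclassifying R5Q and M15I, although its size is uncertain without the leader sequence. One change is warranted before ordering: inspect the bases before the first ATG and, unless they already form a strong Kozak context, subclone all four ORFs with GCCACC immediately upstream. As a precaution, confirm by intact mass that the purified small subunits begin at the first methionine. With those in place, the comparison is likely to be reliable.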